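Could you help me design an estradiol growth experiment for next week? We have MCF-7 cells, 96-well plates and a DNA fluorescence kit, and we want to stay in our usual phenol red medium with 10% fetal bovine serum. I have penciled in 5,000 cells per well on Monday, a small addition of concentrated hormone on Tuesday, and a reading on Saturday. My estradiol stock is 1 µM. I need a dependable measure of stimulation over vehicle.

Dosing the seeding medium and waiting is customary, but it lets cell-secreted factors accumulate and suppress the stimulation you want to measure. The resulting flat readout can be misread as saturation by background estrogen. Further hormone or extra medium is no substitute for taking the old medium out.

1. On Monday, plate 1,000 cells per well in 100 µL.
2. On Tuesday, mix 5 µL of stock into 5 mL of warm, fresh medium for 1 nM estradiol. Prepare a solvent-matched control.
3. Aspirate essentially everything from a few wells at a time, and promptly run 100 µL of the appropriate mixture down the wall.
4. Repeat this exchange with fresh mixtures on Wednesday, Thursday and Friday, vehicle wells included. Look for accidental cell loss.
5. Subtract blanks, then divide treated signal by the matching vehicle signal.

The approach rests mainly on three-day MTT work in larger wells from one laboratory. Validate your format by including unchanged wells, a second density and a Thursday reading. Keep the conditions that sustain stimulation without reaching confluence.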